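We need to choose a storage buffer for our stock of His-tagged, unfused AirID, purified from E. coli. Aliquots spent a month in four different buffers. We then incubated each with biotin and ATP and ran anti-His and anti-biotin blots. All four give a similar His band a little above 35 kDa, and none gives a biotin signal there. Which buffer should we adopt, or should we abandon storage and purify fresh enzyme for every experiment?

Start from what produces the signal. Before saturation, roughly:

Biotin signal ∝ active enzyme × time × accessible acceptor sites.

With enzyme alone, the last factor must come from the enzyme itself. BioID and TurboID label themselves, but for unfused AirID this factor is effectively zero, possibly because suitable lysines are inaccessible. Active and dead aliquots therefore both give blank lanes, and these blots cannot rank the buffers.

To make the signal depend on activity, supply the missing factor.

1. Take equal amounts of each aliquot and of fresh enzyme, matched by anti-His signal.
2. In a common reaction buffer, add biotin, ATP and an AviTag protein clearly different in size from AirID. Include a reaction without enzyme.
3. Blot several time points and measure the substrate band before it saturates.
4. Calculate retained activity as (stored − no enzyme) / (fresh − no enzyme).

Choose the buffer that retains the most. Because this ratio measures only catalysis, confirm proximity labelling separately with a bait fusion and its known partner.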